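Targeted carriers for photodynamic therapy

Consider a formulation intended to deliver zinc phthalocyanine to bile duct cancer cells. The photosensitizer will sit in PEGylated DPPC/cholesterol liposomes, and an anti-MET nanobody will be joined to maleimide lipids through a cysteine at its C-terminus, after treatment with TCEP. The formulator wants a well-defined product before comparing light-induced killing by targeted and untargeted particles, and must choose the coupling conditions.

Keep the reduction to 5 minutes at room temperature with a 200-fold molar excess of TCEP, and then desalt. Fifteen minutes on ice also works. Include 4 mol% each of maleimide-PEG-DSPE and methoxy-PEG-DSPE, since dropping the maleimide further lowers yield. Avoid pairing 15 minutes at room temperature with 8 mol% maleimide. With that combination, a 15.6 kDa nanobody expected near 18.5 kDa after coupling gives a gel band around 25 kDa.

Why should longer reduction make the product heavier? The likeliest answer is that TCEP reaches the disulfide inside the fold, releasing two more cysteines that pick up PEG-lipids. Apparent mass cannot reveal how many, because PEG conjugates may run anomalously.

Knowledge of this behavior extends to only one nanobody, without band quantification, and any effect on targeting remains open. Therefore attach mildly and strongly reduced samples to a common batch of liposomes and compare them with free protein by SDS-PAGE. Where no heavy species appears, retain the customary protocol. Where its proportion climbs with stronger reduction, adopt the mildest treatment that gives good coupling.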